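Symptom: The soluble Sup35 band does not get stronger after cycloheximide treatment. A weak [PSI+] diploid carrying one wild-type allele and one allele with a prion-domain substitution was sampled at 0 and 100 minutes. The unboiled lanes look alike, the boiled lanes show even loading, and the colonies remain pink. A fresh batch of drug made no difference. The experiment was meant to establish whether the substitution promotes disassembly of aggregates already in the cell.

Likely cause: The experiment may have worked. Cycloheximide ends the supply of new Sup35, but existing aggregates continue to capture it. The soluble pool S follows dS/dt = release − k × ends × S, where k is the conversion rate constant. Capture dominates in weak variants, so S normally falls. An unchanged band can mean that extra release has cancelled the fall.

Remedy:

1. Add a diploid with two wild-type alleles, the same prion variant and matched total expression. Use it in a pilot to find when the decline is measurable, starting near 100 minutes.
2. Grow at least five log-phase cultures of each strain and take starting samples.
3. Split each culture between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104. Sample again at the chosen time.
4. Measure soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, and total Sup35 after boiling.
5. Calculate R = soluble after / soluble before for each flask.
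6. Test whether mutant R is higher than wild-type R with cycloheximide alone. Do not require it to exceed 1.
7. Test whether guanidine lowers mutant R and restores the decline. This shows that the protein can still be captured, arguing against failure to incorporate. Consult the guanidine-treated wild type for the inhibitor's general effect.
8. Check on semi-denaturing agarose gels that polymers shrink with cycloheximide and are larger when guanidine is present.

Interpretation: Infer enhanced resolubilization only if steps 6 and 7 both have statistical support. Pink colonies do not contradict this, since the effect can occur without curing. If the result is negative, raise the mutant-to-wild-type ratio before accepting it. The assay gives neither a release rate nor proof of net clearance, and its support comes from one mutant across several variants and a kinetic model.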